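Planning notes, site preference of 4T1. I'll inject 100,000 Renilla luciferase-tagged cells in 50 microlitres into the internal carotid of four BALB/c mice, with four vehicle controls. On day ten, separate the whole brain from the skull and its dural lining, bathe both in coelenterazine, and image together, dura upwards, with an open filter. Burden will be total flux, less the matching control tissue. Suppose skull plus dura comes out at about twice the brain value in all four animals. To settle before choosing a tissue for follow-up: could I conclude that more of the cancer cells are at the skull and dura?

No. The result would show that more light escapes from the skull and dura, but the brain could still hold as many cancer cells or more.

Is the detection bias large enough to explain a twofold difference? Renilla emits blue light, around 480 nm, which tissue scatters and haemoglobin absorbs strongly. A millimetre or two of brain can cut the signal severalfold, roughly, and the brain is about six millimetres thick. Coelenterazine from a bath also reaches deep cells poorly. Dural deposits lie in a thin layer facing both substrate and camera. Both effects favour the dura, and together they could easily exceed twofold.

Agreement across four mice doesn't help, since all share the same geometry. Subtracting controls removes background without restoring lost light, and an open filter cannot recover absorbed photons.

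Before choosing a tissue, homogenise each separately and assay luciferase in the lysates, calibrated with known numbers of tagged cells spiked into matching control tissue. Quantitative PCR for the reporter gene would also work. Keep both tissues in the follow-up until then.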